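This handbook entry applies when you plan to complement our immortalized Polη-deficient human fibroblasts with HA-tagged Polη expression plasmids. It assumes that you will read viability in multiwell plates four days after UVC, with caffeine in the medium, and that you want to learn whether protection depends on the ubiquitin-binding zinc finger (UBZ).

Most people first compare wild type with one UBZ point mutant, which can hide substantial rescue without the domain.

1. Add residues 1–511 with a C-terminal nuclear localization signal, because this UBZ-free protein can rescue much better than the mutant.
2. Match expression and targeting signals, so that neither skews survival.
3. Immunoblot chromatin fractions after UV, because point mutants can accumulate poorly there.
4. Weigh both designs, since truncation removes more than the UBZ. If they disagree, record the requirement as construct-dependent.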